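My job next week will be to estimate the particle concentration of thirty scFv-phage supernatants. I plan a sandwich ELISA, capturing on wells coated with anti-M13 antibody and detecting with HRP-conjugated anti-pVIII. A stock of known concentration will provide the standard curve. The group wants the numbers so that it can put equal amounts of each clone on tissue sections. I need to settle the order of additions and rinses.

Anti-pVIII and crude supernatants remind me of flow screens on aorta-extract beads. In those, an early spin lets high phage numbers masquerade as binding, so washing waits until the antibody has had its hour.

Here, though, phage number is the very thing I am measuring. A signal that grows with particle count, whatever the scFv, means the assay is working. Uncaptured phage left in the well would only compete for my conjugate and distort the curve.

So I will block the coated plate, load duplicate serial dilutions of the standard and each supernatant, and include medium-only blanks. After an hour's capture I will wash with PBS-Tween, add the conjugate at its recommended dilution and incubate for another hour. Then I will wash again, develop with TMB, stop with acid and read at 450 nm.

For each clone, I will interpolate the dilutions that land in the curve's working range and multiply by their dilution factors. The normal wash before the conjugate stays in.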